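Inside a wood-eating beetle's midgut, the meal travels in a thin sleeve, apart from the gut wall. Grind up the whole segment and you measure wall enzymes that probably never reach the wood. You may then give the midgut credit for more digestive capacity than its contents have.

Now picture scans of several embryos, stretched to fit one reference. Gene activity in a thin covering layer can appear in the tissue below, probably owing to blur and weak alignment landmarks. In beetle and embryo alike, one compartment gets the credit for what lies next door.

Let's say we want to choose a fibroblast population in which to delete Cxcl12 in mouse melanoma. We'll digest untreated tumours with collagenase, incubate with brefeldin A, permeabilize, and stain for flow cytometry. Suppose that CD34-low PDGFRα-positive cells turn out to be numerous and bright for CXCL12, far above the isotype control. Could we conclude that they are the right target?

Ask yourselves which neighbouring compartments we've merged. We want the inside of the cell, our gut contents, but we also get its surface, our gut wall or embryonic covering. And secreted CXCL12 sticks to surfaces. As it happens, most of the CD34-low signal in this tumour sits there, while the transcript is enriched in CD34-high cells. We could spend a year deleting a gene in cells that largely display somebody else's protein.

So no, we couldn't. Opening a cell to antibody doesn't hide its exterior. Brefeldin A leaves bound ligand alone, and the isotype stays clean because this really is CXCL12. Before breeding anything, stain matched aliquots, one cold and intact, one permeabilized. Remove each background and take the difference as your rough internal signal. Unlike the gut, this separation needs a further test, since internal protein may have been endocytosed. Measure transcripts in each subset, include tumour and endothelial cells, and target a population supported by both readings.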